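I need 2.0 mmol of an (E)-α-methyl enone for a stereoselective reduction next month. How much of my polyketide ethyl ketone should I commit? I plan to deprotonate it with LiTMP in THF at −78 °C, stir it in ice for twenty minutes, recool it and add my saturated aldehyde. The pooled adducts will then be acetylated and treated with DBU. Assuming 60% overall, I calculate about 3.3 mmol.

The final alkene geometry can depend on how warm the enolate gets, so your calculation may be counting Z enone as usable product. Above −30 °C, expect about one quarter Z, which neither recooling nor extra DBU can be trusted to correct. Your plan would need about 4.5 mmol, plus an allowance for separation losses.

Instead, enolize for 30 minutes at −78 °C and 20 minutes at −50 °C internally, then recool for the aldehyde. About 3.5 mmol should then suffice. The evidence covers few ketones, so first take a small portion through elimination and check E/Z by crude NMR.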